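A completeness filter is meant to make unevenly sequenced genomes comparable, by retaining only positions read successfully in nearly all of them. Unfortunately, positions that vary are the likeliest to fail. The filter removes much of the variation under study, and diversity comes out low. Any tidying step can do this if what it rejects is rich in the thing being measured.

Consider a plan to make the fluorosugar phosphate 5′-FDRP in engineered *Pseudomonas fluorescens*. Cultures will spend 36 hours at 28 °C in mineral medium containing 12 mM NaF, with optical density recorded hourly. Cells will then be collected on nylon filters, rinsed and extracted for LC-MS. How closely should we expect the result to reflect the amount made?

Filtering and rinsing tidy this sample by removing everything dissolved outside the cells. Such a step preserves a total only if the rejected material contains almost no target. The retained cells are like the well-read positions, while any released product, like the variable sites, vanishes before counting begins. The estimate would then be low, perhaps low enough to get a useful host abandoned.

The analogy cannot tell us where the molecule is. What raises suspicion is that in the related *P. putida*, fed fluoride for a day or two, 5′-FDRP accumulates mainly outside the cells despite being charged. Membranes are damaged behind a normal growth curve, although an exporter could also contribute.

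Suspect a large underestimate, therefore, and test for it. Put a clean receiver under the filter, and measure the amounts in medium (M), rinse (W) and cells (P), corrected for spike recovery and scaled to one culture volume. Calculate M/(M + W + P) for the extracellular share. Unless medium and rinse prove negligible, report production from all three.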